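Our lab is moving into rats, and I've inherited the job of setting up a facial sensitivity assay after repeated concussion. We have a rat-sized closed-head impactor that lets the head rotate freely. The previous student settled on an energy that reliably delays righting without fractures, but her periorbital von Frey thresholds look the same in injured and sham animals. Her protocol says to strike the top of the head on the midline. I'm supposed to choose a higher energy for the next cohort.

I should find out where the piston lands before hitting harder. "Midline" leaves the front-to-back position open. In mice, impacts over bregma can produce periorbital allodynia while identical ones about 5 mm forward leave thresholds near sham, with much the same righting delay. Her righting data show loss of consciousness, which can happen without trigeminal sensitization.

That pattern rests on limited mouse evidence, and I can't assume either it or the distance carries over to rats. I'll test it here.

First I'll ink the piston and reproduce her setup on a cadaver, exposing the skull to relate the mark to bregma. If it's off, I'll define a bregma position from external landmarks and randomize rats to sham, her position or bregma, keeping her energy. With blinded testing, I'll fit threshold = sham mean + site effect and put a confidence interval on the difference between sites. Grimace scores and trigeminal Egr1 will provide supporting evidence.

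If verified bregma hits also leave thresholds unchanged, I'll revisit timing, the assay and energy.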